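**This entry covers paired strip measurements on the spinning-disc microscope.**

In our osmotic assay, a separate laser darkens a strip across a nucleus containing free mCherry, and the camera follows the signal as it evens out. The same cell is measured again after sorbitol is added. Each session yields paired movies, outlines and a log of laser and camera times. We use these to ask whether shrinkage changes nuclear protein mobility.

1. Simulate the logged strip exposure and camera delay within each outline, because neglecting diffusion during bleaching underestimates mobility.
2. Fit one component before sorbitol and one after, because laboratories differ on whether free fluorescent protein has a slow pool.
3. Check early residuals averaged across cells, and accept a slow pool only if it cures a repeatable misfit. Extra parameters improve almost any fit.
4. Compare the fast coefficient and any slow fraction separately, because a few percent of slow, deeply bleached molecules can masquerade as a change in everyone else's diffusion.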